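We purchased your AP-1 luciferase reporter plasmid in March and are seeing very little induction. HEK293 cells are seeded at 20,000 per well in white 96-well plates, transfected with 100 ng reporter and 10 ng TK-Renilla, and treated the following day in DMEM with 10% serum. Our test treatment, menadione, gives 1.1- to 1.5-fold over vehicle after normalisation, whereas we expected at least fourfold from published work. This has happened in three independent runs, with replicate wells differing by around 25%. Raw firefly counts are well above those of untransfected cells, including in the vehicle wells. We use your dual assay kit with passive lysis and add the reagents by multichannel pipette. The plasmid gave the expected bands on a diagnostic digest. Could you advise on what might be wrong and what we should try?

The likeliest cause is high basal AP-1 activity from the 10% serum. After transfection, switch to 0.5% serum overnight and treat in that medium. Reducing the reporter to 25 ng may also help.

Menadione also has a narrow window before toxicity suppresses expression, so try 2.5 to 50 µM for six hours. Examine raw Renilla separately, since a fall suggests toxicity and a rise can mask induction.

To distinguish these, run one plate at both serum levels, including 50 ng/ml PMA as a positive control. If only PMA works, check by phospho-c-Jun blot that menadione activates the pathway. If PMA also fails, send technical support the raw counts and plasmid lot number.

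Your 25% scatter wouldn't hide fourfold induction, but a transfection master mix, 15 minutes' shaking during lysis and consistent read timing should reduce it.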